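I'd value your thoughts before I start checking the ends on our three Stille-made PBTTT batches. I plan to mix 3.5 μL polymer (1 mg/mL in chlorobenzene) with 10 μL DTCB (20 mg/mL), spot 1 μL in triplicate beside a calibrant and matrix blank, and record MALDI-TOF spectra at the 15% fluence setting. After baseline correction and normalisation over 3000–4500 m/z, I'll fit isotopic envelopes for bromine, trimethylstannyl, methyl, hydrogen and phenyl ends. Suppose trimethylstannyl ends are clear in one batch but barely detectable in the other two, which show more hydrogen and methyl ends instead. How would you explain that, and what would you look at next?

Let's imagine we blamed the chemistry and were wrong, despite a good calibrant and clean blank. Neither tells us whether the laser strips tin from the chains, and aryl–tin bonds are fairly labile. But to create this pattern, cleavage would have to be nearly complete in two batches and modest in the third, with the same backbone, matrix, loading and fluence. Your matrix is a gentle electron-transfer one, and the first batch shows that stannyl ends survive it. Laser damage or ionisation bias could shift the proportions, but is unlikely to produce this contrast.

We could also be misled by the window, since 3000–4500 m/z covers chains of only about four to six repeat units. Short chains may be enriched in dead ends, so we shouldn't quote their proportions for the whole polymer. That limits the scope of the comparison without making the difference false.

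We should read this as a real batch difference, with two batches having lost most of their stannyl ends during reaction or work-up. Hydrogen ends fit protodestannylation by moisture, acid or silica. Methyl ends fit transfer of methyl instead of aryl from tin to palladium, which typically caps a formerly brominated end. The tin-bearing batch probably saw milder conditions, excess stannane or less complete end-capping.

Next we'd compare records for stoichiometry, monomer purity, heating, capping and acidic work-up, then check proton NMR near 0.4 ppm for trimethylstannyl with its tin satellites. SEC would show whether lost ends limited chain growth, and mild acid treatment of the tin-bearing batch should convert its stannyl series to hydrogen ends.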